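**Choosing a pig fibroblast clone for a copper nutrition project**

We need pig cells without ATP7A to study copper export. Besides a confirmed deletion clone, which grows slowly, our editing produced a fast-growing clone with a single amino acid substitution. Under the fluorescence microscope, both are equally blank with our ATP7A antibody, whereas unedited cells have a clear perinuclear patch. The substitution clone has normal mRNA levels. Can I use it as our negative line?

**Best answer**

Not on that evidence. The patch you see is ATP7A crowded into the trans-Golgi network. Distribute those same molecules around the cell and ordinary staining may barely detect them. Since your mRNA is normal, I would bet on a localisation failure before protein destruction. Such a variant might even still pump copper, which would spoil your export experiments. Only a few human variants underpin that bet, so here is how to find out for yours.

Start with two sets of coverslips, each containing unedited, deletion and substitution cells. Give one set bathocuproine disulphonate to chelate copper, load the other with copper, and add a Golgi marker to the stain. If a Golgi signal appears with chelator and vanishes with copper, trafficking is regulated. If it remains in copper, the protein is trapped. If it never appears, you still have no answer. Notice how dim even the unedited cells get in copper.

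Now do the one thing you must not skip, which is a Western blot of all three lines at equal loading. The deletion lane tells you which band is real. If your clone matches the unedited cells, it has plenty of ATP7A that does not collect in the Golgi, and it is no negative control. Finding where the protein went would take surface labelling or fractionation.

Should the band be poor, measure the transcript again and sequence RT-PCR products covering the altered exon. A substitution can make cells skip an exon while overall mRNA looks fine. If the RNA is sound, instability becomes plausible. Run lysates from 30 °C and 37 °C cultures together, and take extra protein at 30 °C as support for misfolding.

To learn whether the variant can work, put its cDNA into Ccc2-deficient yeast, check that it is expressed and look for growth when iron is limited. Rescue there bypasses splicing and does not prove activity in your fibroblasts. Meanwhile, use the deletion clone.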